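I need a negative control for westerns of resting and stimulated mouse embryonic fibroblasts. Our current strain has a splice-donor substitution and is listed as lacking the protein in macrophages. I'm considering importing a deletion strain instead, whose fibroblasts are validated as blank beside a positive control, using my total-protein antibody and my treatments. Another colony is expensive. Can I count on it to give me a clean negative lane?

Yes, because that deletion is validated in your cell type, under your conditions and with your antibody. Without it, you risk a band in your negative lane, since a donor mutant that looks blank in macrophages can show protein in fibroblasts, stimulated or not. Switching won't necessarily alter your biological conclusion, and many splice mutants are effectively null. Before paying, request deletion lysate and blot it for total protein beside wild-type dilutions and your resting and stimulated mutant cells. Keep your strain if only wild type shows the band. Import the deletion if your mutant retains protein.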